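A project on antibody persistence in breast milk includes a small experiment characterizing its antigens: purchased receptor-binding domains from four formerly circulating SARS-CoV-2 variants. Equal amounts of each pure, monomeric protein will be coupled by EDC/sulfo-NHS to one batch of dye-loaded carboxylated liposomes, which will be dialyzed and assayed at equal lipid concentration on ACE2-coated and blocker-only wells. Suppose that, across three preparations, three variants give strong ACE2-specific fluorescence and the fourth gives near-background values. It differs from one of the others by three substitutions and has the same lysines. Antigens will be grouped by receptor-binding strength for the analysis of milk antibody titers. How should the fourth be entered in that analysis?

The fourth domain comes from a virus that circulated in people, so its native form must have bound ACE2 usefully. Three substitutions can shift affinity, but a liposome carrying many copies should stick even with a considerably weaker interaction. Near-background fluorescence is therefore surprising, and I need to know whether comparable particles reached the wells.

The proteins started pure and monomeric, which argues against aggregation in the stocks, though it doesn't prove correct folding. One liposome batch removes differences in initial dye loading, and three preparations make a pipetting slip unlikely. Identical lysines mean that no new attachment site has appeared in the binding face, although their reactivity could still differ.

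But equal protein added doesn't tell me how much became attached. Coupling competes with ester hydrolysis and depends partly on attraction to the negatively charged surface, so substitutions that alter charge could change the yield. Whatever fails to couple then goes into dialysis. With a large enough cutoff it leaves, and I have sparsely coated liposomes. With an ordinary low cutoff, a domain of about 30 kDa stays in the sample and competes for ACE2 while carrying no dye. A protein that makes the vesicles leak could also cost me signal, because the released dye dialyzes away. Matching lipid concentration corrects none of these, blocker-only wells report only nonspecific sticking, and each fault could recur in all three preparations.

I can't tell which, if any, occurred, but this readout doesn't separate them from weak affinity. Entering the fourth as a weak binder or nonbinder carries a serious risk of organizing the milk titers around a reagent artifact. I'll keep its titers and leave its binding strength unassigned until all four unconjugated proteins have been titrated against immobilized ACE2 by biolayer interferometry, then group them by those affinities. If the fourth is inactive there too, I'll test a fresh lot before attributing anything to the variant.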